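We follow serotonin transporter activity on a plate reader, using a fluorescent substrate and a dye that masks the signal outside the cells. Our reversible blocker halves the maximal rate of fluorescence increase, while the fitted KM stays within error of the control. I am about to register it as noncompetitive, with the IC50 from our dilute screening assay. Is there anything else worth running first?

Reading mechanism from Vmax and KM is customary, but noisy KM fits can conceal an uncompetitive component. Transported substrate can enrich the inward-facing state, making a blocker that favors it roughly threefold more potent.

Run full inhibition curves together at KM/20 and 5 × KM, using initial slopes and identical preincubation. Divide the first IC50 by the second and calculate a confidence interval. Expect about 1 for pure noncompetitive inhibition, 20 for uncompetitive, and intermediate values for mixed. The threefold figure rests on little evidence, so register both measured values.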